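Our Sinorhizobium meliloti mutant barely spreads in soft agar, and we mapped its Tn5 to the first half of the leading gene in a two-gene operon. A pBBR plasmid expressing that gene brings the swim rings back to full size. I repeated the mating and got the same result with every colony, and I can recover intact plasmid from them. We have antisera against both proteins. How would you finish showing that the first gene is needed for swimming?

Your most useful reagent is the antiserum against the second protein. Tn5 may have shut off its production, and the plasmid could restore it by recombining behind the insertion and bringing a promoter along. Free plasmid can persist beside an integrated copy, and repeat matings can give the same misleading outcome. Support for this mechanism is indirect, so check it here.

1. Harvest wild type, mutant, empty-vector control and rescued clones from the assay plates, and blot equal amounts of total protein. The rescued lanes are essential, since empty vector lacks the sequence needed to recombine at this locus.
2. Test those clones for integration with one vector primer and one chromosomal primer outside the cloned fragment. Use two outside primers to detect loss of Tn5.
3. If swimming returns while the second protein stays absent, the first gene suffices for rescue. If the protein reappears, either gene or both could be responsible.
4. To resolve that, give the mutant only the second gene, confirm its expression by blot, and measure swimming again.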